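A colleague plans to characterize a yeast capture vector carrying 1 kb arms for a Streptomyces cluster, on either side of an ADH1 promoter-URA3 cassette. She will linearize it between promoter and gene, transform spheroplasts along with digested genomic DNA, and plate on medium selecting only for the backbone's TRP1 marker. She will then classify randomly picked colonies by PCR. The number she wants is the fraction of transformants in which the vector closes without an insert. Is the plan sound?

The missing 5-FOA would deserve a comment if she were trying to obtain the cluster. For difficult Streptomyces targets, long arms without counter-selection give a great deal of empty vector and few or no correct clones. In that setting, 1 kb arms flanking the whole cassette should be paired with 5-FOA plates, which kill cells whose vector has rejoined and restored URA3 expression.

Here, however, those cells are what she is counting. Adding 5-FOA would remove them before she could pick them, and the survivors would make reclosure look far rarer than it is. Selecting for TRP1 alone lets empty and insert-bearing plasmids both form colonies, which is what her fraction requires. A plate dominated by empty vector would be a valid answer to her question.

Her random picking and PCR classification suit that aim. She should divide the number of colonies with reclosed, empty vector by the total number classified, and report it as the fraction without counter-selection. I approve the plan as written, with 5-FOA left out.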